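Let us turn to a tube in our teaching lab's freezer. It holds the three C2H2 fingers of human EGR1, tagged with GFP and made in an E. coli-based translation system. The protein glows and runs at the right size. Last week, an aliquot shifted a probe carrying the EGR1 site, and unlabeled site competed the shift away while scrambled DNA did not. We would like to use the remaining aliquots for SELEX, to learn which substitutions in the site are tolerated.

Data like these arise in two different ways. The glow and the band appear whenever the fusion is made and its GFP folds, whatever state the fingers are in. A shift that only the correct competitor removes appears when the fingers actually recognize their sequence.

That distinction matters when you take on an untested human zinc-finger array. Preparations from bacterial translation or human cell lysate often look excellent and then select nothing. For such a protein, you would start with wheat germ extract, where you can expect a motif roughly half the time, several times as often as from those other sources.

But remember what happened with our competitors. This very batch already distinguishes its site from scrambled DNA, so we have the activity that changing the source would be meant to obtain. We also have no reason to expect different preferences from wheat germ protein.

So we use what we have. Thaw an aliquot, capture it on anti-GFP beads, and bind the random library in zinc-supplemented buffer. Wash, amplify and repeat, then sequence the pools and check the tolerated substitutions by gel shift.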